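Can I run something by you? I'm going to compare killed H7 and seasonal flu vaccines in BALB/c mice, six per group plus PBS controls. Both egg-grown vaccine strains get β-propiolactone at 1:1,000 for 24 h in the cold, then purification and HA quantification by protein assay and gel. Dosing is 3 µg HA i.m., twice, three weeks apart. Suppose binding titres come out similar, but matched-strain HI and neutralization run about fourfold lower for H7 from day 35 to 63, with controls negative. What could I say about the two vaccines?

The β-propiolactone catches my eye, because it can modify proteins as well as RNA, and a gel measures total HA whether or not it is properly folded. Damaged HA could raise antibodies that bind well but neutralize poorly. For that to explain your gap, though, the H7 would have to suffer substantially more than the seasonal HA under identical treatment. Roughly 0.1% in the cold is a conventional condition that generally preserves HA antigenicity, and nothing you describe suggests selective damage. Your comparison is also between the finished vaccines, so I wouldn't let it change the reading.

Similar binding titres argue against the H7 mice simply receiving too little antigen or failing to respond. HI and neutralization agree, and the gap lasts from two to six weeks after the boost, so a briefly delayed response is unlikely. Fourfold is two doubling dilutions, which six mice per group can resolve if the scatter is modest. Report geometric means with confidence intervals, and analyse log titres with repeated bleeds linked to each mouse.

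You could say that, at the same HA dose, both vaccines induced comparable binding antibody, but the H7 vaccine gave about fourfold lower HI and neutralizing titres against its matched strain through day 63. That means less measured neutralizing activity per unit of binding antibody. Whether it also protects less well is a separate question that these titres don't answer.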